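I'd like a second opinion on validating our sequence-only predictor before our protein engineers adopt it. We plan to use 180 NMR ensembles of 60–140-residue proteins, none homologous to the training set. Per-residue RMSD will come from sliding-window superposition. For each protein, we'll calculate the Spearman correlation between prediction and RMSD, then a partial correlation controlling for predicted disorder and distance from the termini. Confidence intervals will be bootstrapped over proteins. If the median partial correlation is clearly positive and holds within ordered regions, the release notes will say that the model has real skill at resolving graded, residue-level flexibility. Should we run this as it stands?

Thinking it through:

Excluding homologues deals with the obvious leakage, and bootstrapping over proteins respects the dependence between residues. Local superposition removes most hinge effects, while the covariates and the ordered subset guard against merely recognizing floppy tails. So I would believe a positive correlation. What would it be a correlation with, though?

An NMR ensemble is usually a set of structures each fitted to the same restraints, so its spread largely reflects how well those restraints determine the coordinates. Motion does contribute, because a moving residue can weaken or broaden the signals that would have pinned down both it and its neighbours. But a rigid residue can also supply few restraints. Glycine has few protons, an exposed loop has few contacts, and a buried aromatic constrains everything around it. Helices often receive added hydrogen bond and dihedral restraints, which make short windows superpose very tightly.

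Residue type, burial and secondary structure are all predictable from sequence. A model that learned only those could track RMSD within ordered regions, even where actual backbone motion is nearly uniform. Neither planned covariate removes that route, and 180 proteins would only estimate the shared bias more precisely. Adjusting for restraint counts would not settle it either, since real motion also lowers them.

I am fairly confident that this test could pass without the claimed skill, although the model may well have it. I would run it with one addition: on nonhomologous proteins with backbone relaxation data, test whether predictions track order parameters within ordered regions beyond a baseline of residue type, burial and secondary structure. Success would support graded flexibility on fast timescales. Until then, the release notes should claim only that the model predicts local variability in NMR ensembles.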